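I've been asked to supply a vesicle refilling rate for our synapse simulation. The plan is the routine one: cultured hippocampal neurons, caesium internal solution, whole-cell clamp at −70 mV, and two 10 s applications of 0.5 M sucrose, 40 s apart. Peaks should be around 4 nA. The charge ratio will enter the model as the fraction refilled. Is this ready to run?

I'm assuming that a harsh stimulus leaves my detector unchanged. Whenever a treatment weakens something the signal depends on, the process being followed looks weaker too. Forcing fat droplets into lysosomes can make those compartments less acidic, so an acid-sensing reporter probably undercounts the very delivery being induced.

My signal depends on electrical access to the cell. If that worsens between pulses, the second current loses driving force and the model gets too slow a rate. A change from 8 to 16 MΩ predicts a peak ratio near 0.7 despite full refilling, with charge usually less affected.

So it isn't ready. Sucrose itself can roughly double access resistance over this interval, though I need my own figure. I'll measure it with a 5 mV hyperpolarizing step 100 ms before each application. The modellers will get both resistances and a ratio labelled as relative recovery, suitable for comparing matched conditions but not for use as the fraction refilled.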